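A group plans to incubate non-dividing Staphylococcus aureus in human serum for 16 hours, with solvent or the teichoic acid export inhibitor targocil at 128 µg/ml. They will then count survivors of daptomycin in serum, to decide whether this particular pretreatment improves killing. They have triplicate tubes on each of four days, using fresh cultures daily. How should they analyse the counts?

Model answer: An inhibitor known from laboratory medium is being used in host-like surroundings, where organisms often prove less susceptible. That misleads when adding the drug is taken as proof that its target process has stopped. In serum, targocil at this dose leaves D-alanylated teichoic acid above broth levels, so a claim about the polymer would require first-step inhibitors and direct measurement.

This group, however, asks only whether the specified pretreatment improves killing, and tests that in serum itself. Any incomplete inhibition is part of the performance being measured, and cannot make the answer wrong.

The ordinary analysis therefore stands. Calculate log survival for each tube, average the triplicates, and compare targocil with solvent within each day. Report the mean of the four paired differences with its confidence interval.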